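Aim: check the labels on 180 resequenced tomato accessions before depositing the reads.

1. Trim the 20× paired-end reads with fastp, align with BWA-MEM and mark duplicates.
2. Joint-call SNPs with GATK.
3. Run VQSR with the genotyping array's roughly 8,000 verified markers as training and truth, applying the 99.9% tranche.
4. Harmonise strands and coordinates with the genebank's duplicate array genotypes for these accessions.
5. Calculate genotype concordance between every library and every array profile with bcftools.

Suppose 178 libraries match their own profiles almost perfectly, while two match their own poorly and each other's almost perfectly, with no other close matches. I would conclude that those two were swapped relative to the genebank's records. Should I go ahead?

The step I pause over is VQSR, because roughly 8,000 markers make a small training set, and array SNPs tend to be common variants in well-behaved sequence. The model could fit poorly or penalise real variants in wild introgressions. That would matter for a genome-wide catalogue, but this comparison uses only array sites, and the 99.9% tranche retains nearly all callable truth sites by construction. An outright fitting failure would be obvious.

Could using the array for both training and comparison make the agreement circular? I don't think so. VQSR learns which sites look reliable from their annotations, without using the genebank's assignment of genotypes to accessions. It has no way to push a library towards a particular profile.

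Sequencing and arrays also make different errors. However, strands and coordinates are harmonised, 20× coverage is ample, and leftover marker problems would affect many accessions rather than make two match each other's records. Cultivated tomato has low diversity and genebanks hold near-duplicates, which could blur identity, but these two match their own profiles poorly and have no other close matches. Seed-lot variation or contamination could lower a self-match, yet neither would plausibly produce a nearly perfect reciprocal exchange. The 178 correct matches also argue against a general indexing or plate-orientation error.

What the comparison cannot tell me is where the exchange happened. Duplicate array genotypes make a one-off array error less likely, although both could come from the same mislabelled material. Your conclusion already allows for this, because it claims only a swap relative to the genebank's records.

I would go ahead as planned. Given that reciprocal pattern, I'm very confident that the two libraries are swapped relative to those records, and the risk that filtering or platform differences created it is very small.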